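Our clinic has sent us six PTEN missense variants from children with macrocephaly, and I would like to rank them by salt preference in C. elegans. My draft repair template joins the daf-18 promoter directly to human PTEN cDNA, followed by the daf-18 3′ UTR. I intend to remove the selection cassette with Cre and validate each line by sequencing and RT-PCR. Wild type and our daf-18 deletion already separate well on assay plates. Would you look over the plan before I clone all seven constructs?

Full-length PTEN mRNA from a correct insertion does not guarantee rescue. Between the daf-18 promoter and daf-18 3′ UTR, normal PTEN can leave worms avoiding salt like nulls, although it can function at single copy. All seven strains could therefore look equally defective.

Clone only the reference for now, ordered as daf-18 promoter, GFP::T2A, in-frame PTEN with stop codon, unc-54 3′ UTR, and the loxP-flanked neomycin resistance and pharyngeal GFP cassette. Skip Cre. Why this arrangement rescues is unsettled, so preserve every element and confirm it in your hands. Make a matching null by omitting PTEN.

Assay both beside wild type on the same day. Set gradients overnight with a 50 mM NaCl plug, run 100–200 adults per plate for 40 minutes, and score each plate as (salt count − control count)/(salt count + control count). Rescue may be incomplete, but must comfortably exceed the spread among plates.

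Only then put your six variants into that exact construct, add G129E as an inactive control, and rank them against the reference PTEN strain.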